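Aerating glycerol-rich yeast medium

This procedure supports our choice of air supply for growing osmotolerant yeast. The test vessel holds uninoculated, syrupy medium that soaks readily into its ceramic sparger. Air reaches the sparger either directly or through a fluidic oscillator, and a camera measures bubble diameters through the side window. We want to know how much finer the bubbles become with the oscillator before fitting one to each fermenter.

1. Install a clean, dry sparger, and isolate the vessel whenever you tune the oscillator. Reverse pulses probably pull medium into the pores. Later steady bubbles can be a quarter to nearly half smaller, for half an hour or possibly until the ceramic is dried.
2. **Finish all direct-air imaging before any pulse reaches the sparger.** Alternating supplies would shrink your control bubbles and undersell the oscillator. Once size settles, record for as long as you intend to oscillate, so that you can estimate drift.
3. Engage the oscillator, match the mean outlet airflow and image again after settling. Unequal flow would itself alter size.
4. Calculate 1 − O/S from the oscillatory (O) and initial steady (S) number-mean diameters. Trust it only if S − O clearly exceeds projected drift.
5. File later steady images separately, by time since switching, because they measure carryover.
6. Drain, clean and dry the vessel and sparger between replicates, then confirm that S returns.

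Evidence is limited to ionic liquids in one apparatus. Check this medium by comparing steady bubbles before and after oscillation.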